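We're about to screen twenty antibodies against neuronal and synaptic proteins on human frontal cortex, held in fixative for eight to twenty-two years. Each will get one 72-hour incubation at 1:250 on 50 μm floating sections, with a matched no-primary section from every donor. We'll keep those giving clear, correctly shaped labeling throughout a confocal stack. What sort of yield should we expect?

The usual fear is mistaking the glow of old brain for staining, but your no-primary sections will expose that.

I'd look instead at giving every candidate just one chance to cross a dense matrix. A test of that kind measures arrival as well as activity, and rejects slow arrivals along with the duds. Worm researchers can dismiss a needed fatty acid this way: fed as the free acid it fails to correct a deficiency, while the same dose of its ester works, possibly through better absorption.

In your screen, the matrix is heavily cross-linked cortex. Expect some antibodies to pass, some to fail outright, and others to label weakly or only at the surfaces, probably from sluggish diffusion or depletion. I can't predict the number, but you could discard a sizeable minority of the usable ones.

Replenish before you reject, since that often rescues the weak group with no retrieval or clearing. Start all sections with 18–24 hours under ultraviolet light, so that background doesn't conceal dim signal. Give doubtful antibodies a second 72 hours in freshly made primary, still at 1:250 and 4 °C, and a third if needed. Should you move to 100 μm, begin with three primary and two secondary rounds. Allow about eleven days, and replace an antibody only after three rounds fail.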